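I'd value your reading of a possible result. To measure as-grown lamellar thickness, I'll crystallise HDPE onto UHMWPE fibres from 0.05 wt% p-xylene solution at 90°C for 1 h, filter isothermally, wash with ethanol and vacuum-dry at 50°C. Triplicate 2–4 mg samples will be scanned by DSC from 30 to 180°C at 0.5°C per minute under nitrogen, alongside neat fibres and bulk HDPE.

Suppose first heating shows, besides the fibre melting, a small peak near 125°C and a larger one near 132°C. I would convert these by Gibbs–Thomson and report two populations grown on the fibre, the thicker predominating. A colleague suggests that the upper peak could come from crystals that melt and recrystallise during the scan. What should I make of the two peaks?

Taken at face value, the peaks give lamellae roughly 16 and 27 nm thick, depending on your Gibbs–Thomson constants, with the thicker ones predominating. That requires the crystals to remain unchanged until they melt.

Here they are unlikely to. Polyethylene grown from dilute xylene at 90°C forms thin lamellae, roughly 15 nm, which thicken readily when heated above their growth temperature. At 0.5°C per minute, they spend 40 minutes between 110 and 130°C, ample time to melt and recrystallise, with intact fibres available as nuclei. Recrystallisation also releases heat that cancels part of the first endotherm, giving just this pattern of a small lower peak and a large upper one. Meanwhile, one growth temperature and isothermal filtration offer little reason for two such different thicknesses. Neither your reference samples nor your triplicates would expose this.

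Run fresh, small samples at 10, 20 and 50°C per minute, calibrating for thermal lag at each rate. With reorganisation, the upper peak's share should fall as the rate rises, whereas two stable populations would keep similar proportions. Suppressing it fully may take fast-scanning calorimetry, so measure thickness on unheated material by SAXS or TEM, remembering that the SAXS long period includes the amorphous layer.

Your colleague's reading is much the more likely: the 132°C peak probably comes mainly from crystals thickened in the DSC, and should not be reported as a second as-grown population.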